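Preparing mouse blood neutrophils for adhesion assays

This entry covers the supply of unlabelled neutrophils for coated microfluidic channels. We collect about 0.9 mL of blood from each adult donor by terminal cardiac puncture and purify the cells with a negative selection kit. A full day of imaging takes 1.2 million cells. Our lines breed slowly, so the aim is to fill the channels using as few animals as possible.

Remove platelets from the donor's circulation before collection. Many mouse neutrophils carry platelets and are probably lost with the unwanted cells, and gentle centrifugation cannot detach them. Depletion may give two to three times the yield, with no known penalty in later assays. The evidence is slight and the gain may vary with kit and anticoagulant, so pilot these steps.

1. Check that depletion suits the work. Omit it if aggregates are rare, if native platelet-neutrophil complexes are your subject, or if the donor must also provide platelets.
2. Under an approved protocol, give about 2 µg/g of anti-GPIbα intravenously, several hours to a day before collection. This is the step that prevents the loss. Give pilot controls an isotype antibody. Watch human FcγRIIA mice closely, since some antiplatelet antibodies cause shock or thrombosis in them.
3. Verify a platelet reduction above 90% with CD41, because the injected antibody can mask GPIbα. Handle animals gently to avoid bleeding.
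4. Collect blood terminally into anticoagulant, note its volume, and count neutrophils in an aliquot to establish the input. Then run the kit.
5. Divide purified neutrophils by blood volume for yield, and by input neutrophils for recovery. Recovery shows whether you lost fewer cells or merely started with more.
6. Measure the CD41-positive share of Ly6G-positive cells before and after selection to track aggregates. Compare purity, viability, CD62L, CD11b and adhesion between groups, and adopt depletion only if recovery improves without activation.
7. Book donors as 1.2 million ÷ (measured cells per mL × 0.9 mL), rounded up.
8. If adhesion is poor, try lower shear and a channel pre-perfused with platelets from undepleted mice. On IgG immune complexes, healthy mouse neutrophils can need platelets at around 2 dyn/cm². Those platelets must express human FcγRIIA, since ordinary mouse platelets lack Fcγ receptors. Other coatings may behave differently.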